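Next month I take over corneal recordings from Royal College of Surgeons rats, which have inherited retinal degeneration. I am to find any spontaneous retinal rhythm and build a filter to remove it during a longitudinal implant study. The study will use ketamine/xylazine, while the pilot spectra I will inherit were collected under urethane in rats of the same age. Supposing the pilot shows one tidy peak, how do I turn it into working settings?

I should record a few age-matched rats and a healthy control under each anaesthetic before adopting any pilot values. In adult rd1 mice, the corneal peak is near 7-8 Hz and 1 Hz wide under urethane, but roughly 10-15 Hz and 5 Hz wide under ketamine/xylazine. That may not hold for rats, but if it does, my filter would miss its target.

I'll use approved rat doses, record in darkness, and compare averaged spectra of five-second epochs. Peaks following logged heartbeat or breathing are artefacts, and peaks shared with controls aren't specific to degeneration. If the anaesthetics agree, the pilot is usable. Otherwise I'll calibrate from ketamine/xylazine data alone. My first attempt will be a tunable filter centred on the median peak and covering the animals' spread.

My labmate asks, "How much can we trust that filter, and what if the rhythm gets through?"

It is an untried starting point, so I'll inspect filtered recordings that weren't used for calibration. If a peak remains, I'll try retuning from each session's baseline, and I'll accept only settings that remove it while preserving the implant response.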